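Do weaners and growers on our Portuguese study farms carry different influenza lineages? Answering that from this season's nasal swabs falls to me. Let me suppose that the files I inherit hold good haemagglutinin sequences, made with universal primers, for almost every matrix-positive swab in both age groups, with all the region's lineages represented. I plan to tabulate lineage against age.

I would worry if many positives lacked a sequence. European pig swabs mostly defeat at least one universal haemagglutinin set, even when rich in virus, and then I'd repeat the failures with the pan-HA-SIV lineage primers under their own PCR conditions.

My files, though, are almost complete for both ages, and no regional lineage is missing. These primers evidently work on these samples, so amplifying again would use up RNA for little gain. I'll build the age table from the sequences I have.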